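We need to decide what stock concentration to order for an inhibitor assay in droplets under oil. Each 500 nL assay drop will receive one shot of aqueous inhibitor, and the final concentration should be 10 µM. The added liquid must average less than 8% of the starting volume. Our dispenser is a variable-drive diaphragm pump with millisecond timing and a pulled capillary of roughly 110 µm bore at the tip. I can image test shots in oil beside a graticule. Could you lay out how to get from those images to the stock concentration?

Your stock concentration depends on the shot volume, and your dilution limit requires shots below 40 nL. Plan on maximum pump pressure with very brief pulses. At 10 ms or less, this kind of dispenser reaches about 25 nL with watery liquid. If you turn the pressure down to get a small shot, stable ejection needs longer pulses and the minimum roughly doubles, to around 50 nL. That breaks your limit whatever stock you order.

These volumes are known for a single pump design, so measure yours before ordering.

First, fill the capillary with the buffer that will carry the inhibitor. Fire replicate shots into oil at full drive and 10 ms, and photograph them with the graticule. Convert each round, unbroken drop using V = πd³/6.

Second, keep the pressure constant and vary the duration to find where stable ejection begins and ends. Overly short pulses fail at any pressure. There is also thin evidence of instability with longer pulses at full drive, so inspect that end too.

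Third, repeat at a lower pressure, and compare the smallest stable shots and their scatter. Lower pressure gives a tighter calibration fit, but individual shots still have a standard deviation near 15% of their volume. Allow for about that much variation in inhibitor dose.

Fourth, fit volume against duration within the stable range, and verify the chosen pulse with fresh drops.

Finally, with the mean shot volume V in nanolitres, calculate stock concentration = 10 µM × (500 + V)/V. If V is 25 nL, you need 210 µM. Recalibrate with the real stock, and whenever the capillary or pressure changes.

If full drive gives the smaller stable shot, base your order on its shortest stable pulse. If it does not, base it on whichever setting stays below 40 nL with less scatter.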